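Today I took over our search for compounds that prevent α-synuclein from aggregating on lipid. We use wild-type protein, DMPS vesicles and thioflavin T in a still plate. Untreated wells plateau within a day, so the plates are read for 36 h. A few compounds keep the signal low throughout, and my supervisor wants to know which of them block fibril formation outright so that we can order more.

Can I tell prevention from delay? The 36 h window was chosen to suit the fastest sample. Slow α-synuclein variants on DMPS can look quiet or finished for 200–300 h before reaching 50 times the wild-type fluorescence or more. A compound might produce similar behaviour. That is only an analogy, so I need a long pilot to find out.

I'll put the hits and untreated controls in a sealed nonbinding plate with 0.01% sodium azide, reserve 25 days and make no decision before hour 400. I'll lock the gain with untreated plateaus under a hundredth of full scale. The last transition in the slowest wells will determine how long future screens run.

Flat traces won't tell me that the structure is unchanged. I'll collect circular dichroism at the outset, then pair it with electron microscopy on spare wells at hours 200, 400 and 600. I'll also measure soluble protein, since dim wells can contain plenty of fibrils.

Late risers get retested with another protein batch. For the rest, I can claim only that aggregation went undetected during the run.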